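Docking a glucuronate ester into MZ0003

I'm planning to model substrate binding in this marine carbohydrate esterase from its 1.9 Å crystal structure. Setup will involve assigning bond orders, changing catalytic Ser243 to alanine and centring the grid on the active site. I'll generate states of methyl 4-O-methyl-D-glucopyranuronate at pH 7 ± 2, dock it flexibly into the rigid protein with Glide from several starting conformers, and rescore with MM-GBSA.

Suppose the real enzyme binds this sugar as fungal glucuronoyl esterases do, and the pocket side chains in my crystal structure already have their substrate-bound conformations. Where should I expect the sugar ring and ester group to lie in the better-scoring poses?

Rigid-receptor docking places a ligand by shape and polar complementarity, so a pocket already in its bound conformation is a favourable case. In glucuronoyl esterases, the sugar is positioned mainly by contacts with its ring, hydroxyls and methoxy group. Losing the serine hydroxyl would misdirect docking only if it were a major anchor, but its main job is attacking the ester. Alanine leaves the recognition contacts intact and frees roughly one atom's worth of space, allowing close approach without opening another sugar site.

Expect the better poses to resemble the fungal binding mode. The pyranose should sit as a chair in the pocket beside residue 243, with its 2- and 3-hydroxyls hydrogen-bonded to polar side chains and its 4-O-methyl group tucked against the pocket wall. The ester should lie over Ala243, with its carbonyl carbon roughly 3 Å from where the serine oxygen would be. Its carbonyl oxygen should point into the oxyanion hole, and its methoxy leaving group should lie near the catalytic histidine, facing solvent.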